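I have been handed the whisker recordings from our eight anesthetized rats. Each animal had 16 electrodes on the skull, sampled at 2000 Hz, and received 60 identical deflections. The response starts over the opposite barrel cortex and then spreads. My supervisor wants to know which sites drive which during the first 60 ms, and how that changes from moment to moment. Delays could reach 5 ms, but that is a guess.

I need an autoregressive model with changing coefficients, so I will use the General Linear Kalman Filter. My instinct is to fit all 60 trials together. At 2000 Hz with customary adaptation constants of 0.02, though, that model can chase noise and bury the driver among false links while fitting beautifully. It would need downsampling or far smaller constants, and I don't know the timescales well enough to discard samples.

So I will fit each trial separately, with both constants at 0.02 and ten lags to cover 5 ms. From the lag coefficients I get A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Squared partial directed coherence from j to k is |A_kj|²/Σ_m|A_km|². Only then will I average over trials and my frequency band, which suppresses erratic links. Peaks will come somewhat late.

Barrel cortex is my check. Its peak summed outflow minus the runner-up's should have a 95% interval above zero when I bootstrap across rats. These settings rest on limited evidence, so I will also try neighboring orders and constants.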